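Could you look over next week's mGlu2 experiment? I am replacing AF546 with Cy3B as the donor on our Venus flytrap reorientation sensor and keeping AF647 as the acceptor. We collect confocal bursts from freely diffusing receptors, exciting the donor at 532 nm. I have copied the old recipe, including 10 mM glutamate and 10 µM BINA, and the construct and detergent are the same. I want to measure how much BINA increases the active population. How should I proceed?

Keep your recipe, including the 10 µM BINA. A donor swap calls for a different dose when it brings in 488 nm excitation, where BINA contributes fluorescent background. With AF488, you would drop to 1 µM to keep bursts visible while retaining full reorientation in saturating glutamate. You are exciting Cy3B at 532 nm, where 10 µM works, so that reason to reduce it is absent.

1. Dilute the labeled receptor to between 30 and 100 pM in your usual detergent buffer.

2. Prepare one sample without ligands, one with 10 mM glutamate, and one with glutamate plus 10 µM BINA. Give all three the same solvent fraction. The first locates the resting state, and the other two provide your comparison.

3. Take the routine protein-free blanks, with and without ligands, at the power you will use for the samples. Their rates should sit well below your burst-search threshold. That threshold is approximately one divided by the maximum interphoton time, or about 6 kHz for 0.16 ms.

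4. Record all three samples with the same optical settings and search them with the same burst criteria.

5. Estimate the background rate in each channel for each sample. Multiply it by the duration of each burst and subtract the product from that burst's raw counts. Apply your normal leakage, direct-excitation and detection corrections, determined for the new dye pair.

6. Fit the resting and active populations. Subtract the active fraction in glutamate alone from the fraction in glutamate plus BINA, and use independent preparations to estimate the uncertainty.

7. When you compare these results with your AF546 data, use the state fractions, because a different donor can move the FRET peaks without any change in conformation. Report 10 µM BINA for both series.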